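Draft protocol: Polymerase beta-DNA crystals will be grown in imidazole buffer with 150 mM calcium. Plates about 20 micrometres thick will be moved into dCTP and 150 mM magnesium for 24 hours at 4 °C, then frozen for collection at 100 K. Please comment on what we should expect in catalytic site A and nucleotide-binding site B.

Comments: Poor penetration is the usual objection, but small ions cross plates this thin in far less than a day. Reaching an occupied site, though, is different from taking it over. Displacement may be complete at one position and slight at the next, even as product builds up.

Magnesium is likely at B, but assuming it at A risks overlooking calcium from growth. For reasons not understood, polymerase lambda can keep about 70-80% calcium there, alongside an exchanged B and substantial incorporation. Whether beta does so needs checking, so add these steps:

1. Model A first as 0.7 calcium and 0.3 magnesium, with a sum of at most one.
2. Refine with B-factors near those of the ligands, treating B and product independently, and repeat from other starting fractions.
3. Loosen the distance restraints. Expect about 2.1 Å for magnesium, 2.3-2.5 Å for calcium or sodium, and intermediate values for mixtures.
4. Accept a light ion alone only if it leaves no excess scattering.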